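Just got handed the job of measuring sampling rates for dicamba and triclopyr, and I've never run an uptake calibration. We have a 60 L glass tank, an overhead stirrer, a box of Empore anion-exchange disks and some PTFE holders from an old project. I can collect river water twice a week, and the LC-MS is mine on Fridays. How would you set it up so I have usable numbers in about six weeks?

Run one 14-day uptake experiment, leaving time for a repeat. Spend the first fortnight checking spiked-disk recovery, trying acidified methanol with labelled standards and negative electrospray. Dicamba will probably limit sensitivity.

Condition the disks as directed and mount them wet behind 0.2 µm polyethersulfone membranes, since bare disks foul and can start breaking down after about a week in fast flow. Stir 50 L of river water steadily, shaded and near field temperature, with 5 µg/L of each herbicide. Renew twice weekly, sampling before and after, and respike between changes if levels fall over 10%.

Pull triplicates on days 2, 4, 7, 10 and 14, and freeze them with the waters and blanks for Fridays. Uptake may curve towards equilibrium in the second week, so include late points only if they barely change the slope. The linear slope (ng/day) divided by mean water concentration (ng/L) gives your rate in L/day, valid for that holder and membrane under similar conditions.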